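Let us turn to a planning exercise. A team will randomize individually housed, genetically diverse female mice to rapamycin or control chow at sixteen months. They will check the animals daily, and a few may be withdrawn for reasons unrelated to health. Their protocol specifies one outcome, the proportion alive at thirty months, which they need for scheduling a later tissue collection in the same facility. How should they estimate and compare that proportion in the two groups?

You may hesitate when you see rapamycin and diverse females together. In these animals, the drug's benefit can divide quite differently between Gompertz slope and baseline hazard in cohorts with different housing and food, even when overall hazard ratios agree. That matters when someone wants to declare, from one cohort, that aging slowed.

Now look at what this team wants. It is the fraction alive at an age chosen in advance. However you might apportion the benefit between two fitted parameters, the same mice are alive at thirty months. The ordinary Kaplan–Meier calculation answers the question.

First, start the clock at randomization. Record each mouse's age at death, or censor her at withdrawal or at thirty months if she is still alive. A withdrawn mouse counts as at risk until the day she leaves.

Second, within each arm, put the death times in order. At each time, write down n, the number at risk just beforehand, and d, the number dying.

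Third, multiply the factors (1 − d/n) over all death times up to thirty months. The product, S, estimates the probability of reaching thirty months for a mouse alive at sixteen.

Fourth, calculate its variance with Greenwood's formula, Var(S) = S² × Σ d/[n(n − d)], summing over those same times. Use a log-log confidence interval for each arm so that the limits stay between zero and one.

Fifth, subtract control survival from treated survival. The arms are independent, so the standard error of the difference is the square root of the sum of their variances. The difference plus or minus 1.96 standard errors gives an approximate 95% interval. Show both curves with the numbers at risk beneath them.

For scheduling, divide the number of mice needed at thirty months by each arm's S, and allow extra for sampling error and withdrawals. The team should report the two fractions and their difference directly, and plan the collection from them.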